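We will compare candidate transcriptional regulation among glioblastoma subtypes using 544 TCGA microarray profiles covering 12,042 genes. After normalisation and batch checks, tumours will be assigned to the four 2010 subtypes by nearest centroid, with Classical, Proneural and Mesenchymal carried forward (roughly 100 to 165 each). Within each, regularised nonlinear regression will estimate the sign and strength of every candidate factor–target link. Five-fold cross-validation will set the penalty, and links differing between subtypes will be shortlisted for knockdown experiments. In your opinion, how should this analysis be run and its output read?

The main difficulty is that separately fitted networks will differ even when the underlying regulation is identical. With 100 to 165 tumours and correlated factors, regularisation can credit a target to one factor in Classical tumours and to its close correlate in Proneural tumours. Cross-validation tunes prediction and does not resolve that ambiguity. This could readily reorder individual links, although a factor's combined effect across many targets should be more stable.

A second concern is that a link can only be estimated where its factor varies. Assigning subtypes by expression narrows the range of some genes, so a uniformly high, important regulator may appear inactive. This matters when the remaining spread approaches array noise. It is likely to affect particular factors and can be checked directly.

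Bulk expression also reflects tissue composition. Mesenchymal tumours tend to contain more macrophages and microglia, whose varying abundance can create strong links between myeloid factors and myeloid genes. Such links could rank highly yet fail in tumour cell knockdowns, so they need screening out, but they do not undermine the whole comparison.

The plan is reasonable for nominating candidates. Links should be restricted using motif or chromatin evidence, then fitted with comparable penalties and equal-sized subsamples. Differences should recur on resampling, exceed those obtained with shuffled subtype labels, hold over overlapping expression ranges, and survive adjustment for purity and target copy number. Factors with coherent changes across many targets deserve priority. Each sign and strength should be read as a conditional association with the factor's mRNA, and a missing link as a lack of evidence. Knockdown in models of both the predicted subtype and a comparison subtype then tests whether the regulation is causal and specific.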